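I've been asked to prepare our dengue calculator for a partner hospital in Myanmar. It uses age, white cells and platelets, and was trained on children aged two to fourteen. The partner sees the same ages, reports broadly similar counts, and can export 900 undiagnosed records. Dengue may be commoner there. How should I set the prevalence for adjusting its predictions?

The obvious worry is applying a children's model to adults, but the ages match.

What bothers me is that extracting prevalence from those records means declaring everything else about the two hospitals equal. A calculation with one adjustable quantity will use it to explain every mismatch. I remember that crystallographers who call a manganese atom zinc still get a good fit, because the software lowers the site's occupancy to excuse the missing electrons.

For me, the declaration would be that cases and non-cases each keep their old blood count distributions. Expectation-maximisation and confusion-matrix inversion both make it, and both probably convert modest site differences into prevalence. The analogy doesn't give me a direction, but with dengue they usually overshoot, so I could overstate every child's risk. Averaging the predictions is less biased on the whole, though it would pull towards our own prevalence just when theirs may be higher.

I need confirmed diagnoses as the input, then, and cannot leave them for a final check. I'll request testing of 400 consecutive eligible children, including low scorers, to get π within about five points. With our training prevalence t, each prediction p becomes q through logit(q) = logit(p) + logit(π) − logit(t). I'll compare calibration before and after on further confirmed patients, and choose the decision threshold there.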